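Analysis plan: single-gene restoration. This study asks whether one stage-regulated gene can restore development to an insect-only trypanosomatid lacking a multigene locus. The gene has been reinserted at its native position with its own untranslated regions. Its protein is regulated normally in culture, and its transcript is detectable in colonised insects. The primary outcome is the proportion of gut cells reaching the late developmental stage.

Because these checks can pass while protein is undetectable in the insect, interpretation will depend on immunofluorescence of gut-derived cells. We will compare morphologically matched stages from wild type, the single-gene line and an intact whole-locus add-back, taking background from gut-derived deletion cells. Failed rescue will mean insufficiency only if the whole locus rescues and both add-backs express the protein comparably. Absent protein will leave sufficiency unresolved and, if the expressing stage is never reached, could be the arrest's cause or its consequence. Evidence for such expression failures is limited, so we will check directly.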